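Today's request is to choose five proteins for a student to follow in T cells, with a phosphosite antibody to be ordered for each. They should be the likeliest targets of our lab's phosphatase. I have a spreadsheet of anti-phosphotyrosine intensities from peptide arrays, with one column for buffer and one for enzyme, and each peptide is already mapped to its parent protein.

There is no inactive-enzyme column. My biggest drops could mark peptides where the phosphatase sticks and blocks the antibody, sending the student after the wrong proteins. Before ordering, I want a catalytic mutant run at the same concentration. It could score more hits than wild type, and any overlap needs examining because it may reflect substrate trapping. I also want anti-enzyme staining, plus urea stripping of both conditions to see whether signal returns. I'll pick the five from peptides that then yield dephosphorylated product in solution, measured by HPLC.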